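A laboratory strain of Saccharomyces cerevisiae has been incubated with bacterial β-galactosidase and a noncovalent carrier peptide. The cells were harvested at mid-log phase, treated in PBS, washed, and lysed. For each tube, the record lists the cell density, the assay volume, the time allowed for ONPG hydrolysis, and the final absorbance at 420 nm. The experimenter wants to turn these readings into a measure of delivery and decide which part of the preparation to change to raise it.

Begin with the yellow product. While the assay is linear, it accumulates in proportion to time, the quantity of cells, and the activity per cell. Dividing out the first two gives:

A = OD420/(minutes × assay volume in mL × OD600).

A standard curve converts A to an amount of enzyme. However, A has two sources:

A = k × (I + S).

Here k is activity per unit of enzyme, I is internal enzyme per cell, and S is enzyme clinging outside. To compare I between treatments, we must remove S and check k.

What controls I? If the wall were the bottleneck for this 465 kDa tetramer, removing it would raise I sharply. Yet with Xfect as the carrier, walled cells and spheroplasts acquire similar activity, by a route that remains unknown. The useful variables are suspension buffer, above all, and growth phase. In Candida utilis, choosing both well can more than double activity. The procedure follows from this reasoning.

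1. Leave the wall in place. Grow cells in YPD to an OD600 below 1, and prepare a mid-log culture for comparison.
2. Wash and divide each culture between PBS and salt-free 10 mM MES, pH 6.0, at about 4 × 10⁷ cells per mL.
3. Combine 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, then expose the cells for about 60 minutes at 20–37°C. Include peptide-free controls.
4. Remove S by washing with PBS and applying 1% trypsin in PBS for five minutes at 37°C. Wash, lyse, and determine A.
5. Check k by assaying free enzyme in each buffer.
6. Confirm I in separate cells by brief exposure to 50 mM citrate, pH 4.0, immediate return to PBS, and imaging with a permeant fluorogenic substrate. Interior fluorescence should survive.

Choose the condition with the greatest corrected activity above its control. The MES recipe comes from C. utilis, so this comparison is what establishes whether it suits your S. cerevisiae.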